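In redox proteomics, SP3 (ethanol-induced protein capture on carboxylate magnetic beads) works directly from mildly acidic lysis buffer. In 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, about nine-tenths or more of pure albumin binds. Mouse cell lysate also binds well at pH 6.0, even with 100 mM N-ethylmaleimide (NEM). Raising the pH first adds a needless step, and using a conventional Tris, urea and salt buffer at pH 8.2 loses more albumin, about a fifth. That difference could come from the detergents or urea rather than pH, so acidifying another buffer may not reproduce it.

The likely reason capture works is that ethanol aggregates protein onto the beads. Trypsin digestion and TMT labeling still need mildly alkaline buffer.

One way to prepare cells is to lyse in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM NEM, omitting NEM from total-thiol controls. Shear the DNA and incubate at 55 °C for 30 minutes. Combine 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl, add 400 µl of absolute ethanol, mix, separate magnetically and wash twice with 80% ethanol. For 1 mg in 500 µl, use 5 mg of drained beads, 500 µl of ethanol and five washes.

Digest on the beads in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 enzyme to protein. This cuts missed cleavages by a third or more compared with trypsin alone. Collect the digest, elute again and pool. Plan on recovering about half the input or more as peptides. That yield includes washing, digestion and elution losses, so it does not measure capture.

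The workflow handles mouse cell lines and muscle, manually or automated. For other acidic buffers, very dilute samples or nonmammalian material, run one aliquot and compare a dried portion of its binding supernatant on a gel with 10%, 20% and 100% of the equivalent input in matching buffer. Proceed if about a fifth or less is unbound. Otherwise, first try raising an aliquot to pH 7–8 after NEM blocking, then check ethanol fraction, bead amount and DNA shearing.

For mammalian cell and muscle lysates in this MES and detergent buffer, leave the pH at 6.0 and load them straight onto the beads, with or without NEM.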